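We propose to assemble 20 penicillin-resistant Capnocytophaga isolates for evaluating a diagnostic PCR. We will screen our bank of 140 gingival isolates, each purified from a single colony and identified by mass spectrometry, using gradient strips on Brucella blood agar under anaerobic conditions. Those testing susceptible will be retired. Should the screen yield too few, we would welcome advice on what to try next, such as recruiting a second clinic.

Reviewers will ask about mixed or misidentified stocks, but your purification and identification answer that.

My concern is that a single screening test decides what gets discarded. A poor yield from any screen has two readings: the targets are scarce, or the screen passes over them. Feeding in more material cannot tell these apart.

Here the second reading is quite likely. For reasons still unknown, strips tend to give penicillin MICs below the reference value in anaerobically grown Capnocytophaga. You could retire the very isolates you need, pay to collect replacements, and evaluate the PCR on a panel lacking the borderline ones.

Regard the strip yield as a probable undercount, and keep the bank. Your next step should be agar dilution on all the apparently susceptible isolates. Prepare doubling penicillin dilutions around the same breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Spot about 100,000 colony-forming units, include reference strains, and read after 48 hours without oxygen. Conclude that resistant isolates are scarce, and approach another clinic, only if this also leaves you short.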